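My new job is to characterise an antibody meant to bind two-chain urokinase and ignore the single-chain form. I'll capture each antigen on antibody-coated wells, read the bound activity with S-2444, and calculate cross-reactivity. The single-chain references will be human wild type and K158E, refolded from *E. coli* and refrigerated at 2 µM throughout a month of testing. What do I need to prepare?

A little two-chain enzyme can dominate a precursor's activity, so a selective antibody could look cross-reactive. Over an uninhibited month in the fridge, wild type becomes around ten times as active, and K158E's reading rises slightly despite its plasmin resistance.

Both references will therefore go into 10 mM benzamidine. Just before each experiment, I'll remove that rate-lowering inhibitor by size exclusion, then measure activity and start capture immediately. The column won't remove two-chain enzyme, so I'll count whatever signal remains as the most the precursor could be contributing.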